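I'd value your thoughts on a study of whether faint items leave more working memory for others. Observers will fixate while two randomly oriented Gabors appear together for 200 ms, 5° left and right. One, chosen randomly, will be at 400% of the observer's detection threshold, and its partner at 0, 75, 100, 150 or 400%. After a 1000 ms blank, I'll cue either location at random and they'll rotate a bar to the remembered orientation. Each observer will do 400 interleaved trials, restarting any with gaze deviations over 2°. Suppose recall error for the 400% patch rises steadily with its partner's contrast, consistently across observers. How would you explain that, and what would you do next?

Your readout is the error for a patch that never physically changes, and observers cannot know which location you will cue. If its partner imposed no cost, the curve would be flat. Sensory masking is an unlikely source of a slope, given 10° of separation, opposite hemifields and controlled fixation.

Attention could contribute, because the strong patch might capture it when the partner is faint and lose that advantage as contrasts converge. To explain the whole effect, though, encoding would have to be the main bottleneck. Two simple, unmasked orientations in opposite hemifields can be encoded largely in parallel within 200 ms, so I would expect that cost to be modest. Attention that determines how much storage each item receives would simply be a mechanism for the sharing you propose.

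Average error also responds to what happens on different kinds of trial. Near threshold, the partner will sometimes be missed, so a smooth rise could reflect a changing mixture of one-item and two-item trials. That still means faint items leave more memory on average, but it matters for whether allocation is continuous. A further rise from 150 to 400%, where detection should be approaching ceiling, would favour graded sharing. Occasional reports of the wrong patch could also inflate error, but should be uncommon with two widely separated locations, and would show up as responses clustered around the partner's orientation.

I would read the result as support for your idea: weaker items claim less of a limited resource, leaving the strong item more precisely remembered. Next, I would check that partner recall improves as recall of the strong patch worsens, and compare graded and all-or-none models that allow swaps. Then I would present the patches sequentially, roughly 500 ms apart in counterbalanced order, with visibility ratings. I expect the effect to persist, which would place it beyond simultaneous competition for attention.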